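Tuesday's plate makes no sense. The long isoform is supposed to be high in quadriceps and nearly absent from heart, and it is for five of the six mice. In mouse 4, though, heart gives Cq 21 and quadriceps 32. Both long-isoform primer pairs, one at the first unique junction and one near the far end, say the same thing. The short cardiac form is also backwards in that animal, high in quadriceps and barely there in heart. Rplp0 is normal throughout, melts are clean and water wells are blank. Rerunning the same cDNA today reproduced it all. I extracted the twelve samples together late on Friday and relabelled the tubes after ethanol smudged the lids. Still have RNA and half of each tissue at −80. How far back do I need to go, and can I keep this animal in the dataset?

Mouse 4's heart and quadriceps were almost certainly swapped, probably during Friday's relabelling. Both isoforms reverse together, and rerunning the same cDNA would simply reproduce the swap. Go back to the frozen tissue, since the RNA tubes probably carry the same error. You can keep the animal if that resolves it.

1. Run tissue markers on the existing cDNA, using Myh6 or Tnni3 for heart and Myh4 or Tnnt3 for quadriceps. Cardiac markers in the "quadriceps" tube, and the converse, establish the swap independently of your gene. Include all twelve samples.
2. Check the labels and appearance of mouse 4's frozen tissues, then extract a small piece of each, keeping some in reserve. Repeat the markers, isoforms and Rplp0, taking another mouse's RNA through the same reverse transcription to link the runs.
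3. If the pattern is now normal, use the new values and record why. If it remains reversed along with the markers, the swap happened at dissection, and you can reassign the samples with that documented. Only reversed isoforms in correctly identified tissues would suggest real biology.

Tissue markers cannot detect a swap between two hearts or two quadriceps. If any other lids were doubtful and the mice differ in genotype or treatment, re-extract those too, labelling both lid and side with ethanol-resistant labels.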